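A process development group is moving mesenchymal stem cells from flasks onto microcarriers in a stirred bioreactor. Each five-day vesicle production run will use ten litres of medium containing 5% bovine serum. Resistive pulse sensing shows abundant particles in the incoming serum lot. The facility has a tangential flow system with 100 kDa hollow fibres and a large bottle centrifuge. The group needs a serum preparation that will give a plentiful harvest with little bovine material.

Most engineers would first pump the serum through the fibres and feed the permeate. However, the eventual count is approximately:

Particles = background + secretion per cell per day × average cell number × days.

Filtration shrinks the first term. Because a 100 kDa membrane also retains most protein, including growth factors, it can shrink the second. Viability need not reveal this, and doubling the serum may not correct it.

We therefore want a high ratio of percentage particles removed to percentage protein lost. Removing nearly all of both gives about one. Polyethylene glycol (PEG) removes nearly all particles but only about half the protein, giving about two.

For 10% PEG from sterile 50% w/v PEG 6000, mass balance requires stock volume = serum volume × 10/(50 − 10). Thus 400 mL of serum takes 100 mL. Hold overnight at 4°C, centrifuge for 30 minutes at 1,500 × g, and feed the sterile-filtered supernatant at 5%.

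Evidence is narrow, so first verify five-day growth in spinners against dilution-matched untreated serum. Measure background in an identically processed cell-free run, and test PEG alone in activity assays.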